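Seeing a peptide solution set into a gel, you might think it ideally prepared for light to link its diacetylene tails into polymer. Yet acidifying it to force assembly can give less polymer than leaving it runny, probably because the reaction needs a particular packing.

Lung biologists meet a similar surprise. Withdrawing growth signals while adding a differentiation drug gives adult organoids strong markers of gas-exchanging cells but, for unknown reasons, can make intact cells hard to recover. In both, the hardest push overshoots the useful product.

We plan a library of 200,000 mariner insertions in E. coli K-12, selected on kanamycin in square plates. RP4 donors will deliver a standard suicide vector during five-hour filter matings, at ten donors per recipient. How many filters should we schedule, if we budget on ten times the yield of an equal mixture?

That budget assumes output keeps climbing with effort, although a forceful step can spoil its own material. Donor excess is our acid, and living mutants are our recoverable cells. Here the damage is understood. Standard vectors lack entry exclusion, the signal that a cell has already mated, so donors engage recipients repeatedly and can kill them. The schedule will probably contain too few filters.

Add the RP4 exclusion gene trbK inside the transposon, with a promoter and ribosome-binding site that work in the recipient, which can then shield itself. Compare both vectors at 1:1 and 10:1 in triplicate, fixing recipient input and time, and measure survival against a donor-free control. Then divide 200,000 by the unique insertions per filter in the best condition, and book that many, plus spares.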